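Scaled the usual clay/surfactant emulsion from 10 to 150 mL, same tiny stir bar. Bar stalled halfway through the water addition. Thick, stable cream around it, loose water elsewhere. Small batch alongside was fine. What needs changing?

Change the mixer to an overhead stirrer and keep the recipe. The emulsion thickens as water goes in, and once the little bar stalled, the rest couldn't be incorporated. The stable cream and good small batch both say the chemistry is fine. Even a bigger bar is likely to stall.

1. Use a clamped, straight-sided 250 mL vessel and a paddle or anchor spanning at least two thirds of its width. Set it low enough to stir the starting oil phase.
2. Disperse the clay and surfactant as usual, then stir at about 400 rpm, rising toward 600 to 800 as it thickens without drawing in air.
3. Add the water over 20 to 30 minutes. Pause whenever it pools, and stop to scrape the walls if a stagnant layer forms.
4. Mix for another five minutes, then compare the droplets with your small batch under a microscope. If they're larger, mix longer or faster.

You may be able to rescue this batch, provided it hasn't started curing. Pour off the loose water, get the cream moving with the paddle, and feed that water back slowly.

Without an overhead stirrer, make several small batches and pool them with gentle folding. If you cure it afterwards, remember that 150 mL sheds reaction heat much more slowly, so use several narrow molds.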